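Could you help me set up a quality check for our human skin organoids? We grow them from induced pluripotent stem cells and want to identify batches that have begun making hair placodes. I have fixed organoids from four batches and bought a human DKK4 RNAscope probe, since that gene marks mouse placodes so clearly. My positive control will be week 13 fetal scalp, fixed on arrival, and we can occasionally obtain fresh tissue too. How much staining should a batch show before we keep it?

Please don't accept or discard batches on DKK4. Your intended positive control will probably be blank, because native human fetal placodes have essentially undetectable DKK4 in sections, even while other WNT targets are expressed. An organoid that faithfully copied fetal skin could fail your test. I would proceed as follows.

1. Look at human fetal expression data for each candidate marker, including raw counts and the fraction of placode cells positive. An endpoint PCR band is insufficient, since very scarce RNA can produce one.
2. Build the batch check around EDAR, with SHH or FGF20 as support. Establish the staining on your scalp, where it will locate placodes and demonstrate preserved RNA. Then look for comparable epithelial foci in the organoids.
3. If DKK4 still interests you, make a proper positive control from your next fresh skin sample. Place pieces on filters in DMEM with 5% fetal bovine serum. Give some 250 ng/mL WNT3A plus 500 ng/mL RSPO2, give the others vehicle, and fix after about 20 hours at 37°C.
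4. Stain the organoids alongside those explants, the uncultured scalp and embryonic mouse skin, using the appropriate probe for each species. Mouse placodes should be strong, native scalp at background, vehicle explants faint and treated explants clearly brighter.
5. Read the treated explants first. If they are blank, investigate the probe and the stimulation. If they stain, you can describe unstained EDAR-positive placodes as having DKK4 below detection.
6. Choose your acceptance threshold by checking which EDAR counts predict later follicle growth in organoids retained from each batch.

The fetal evidence is narrow and does not extend to organoids, so you will have to determine their DKK4 pattern yourself. Bear in mind that culture alone induces some DKK4 in skin. A positive organoid might therefore be reflecting its medium, and would not by that fact resemble native placodes.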